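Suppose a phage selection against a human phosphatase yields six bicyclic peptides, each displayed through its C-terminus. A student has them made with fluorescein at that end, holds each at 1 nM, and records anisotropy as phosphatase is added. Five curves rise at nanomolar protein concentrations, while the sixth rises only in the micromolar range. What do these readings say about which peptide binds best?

Begin with the source of the signal. The dye tumbles more slowly when its peptide is bound, so, provided brightness stays constant, anisotropy is r = r_free + (r_bound − r_free)f, where f is the bound fraction.

With total protein R and total labelled peptide L, mass action gives Kd = (R − fL)(1 − f)/f. Setting S = R + L + Kd and solving gives f = [S − √(S² − 4RL)]/(2L).

Unlabelled peptide appears nowhere in these equations. If attaching dye changes the binding free energy by ΔΔG, then at room temperature Kd(conjugate) ≈ Kd(unlabelled) × 10^(ΔΔG/5.7), with ΔΔG in kJ/mol. A penalty near 11 kJ/mol therefore weakens binding about a hundredfold, yet leaves a perfectly ordinary curve. Survival on phage cannot establish that ΔΔG is zero, because selection never tested the dye.

One measurement thus leaves two unknowns, and no dependable rule predicts the penalty. Titrate N-terminally labelled versions to expose any dependence on position. Then remove the unknown by measuring unlabelled peptides by surface plasmon resonance, and rank on those values. Until then, the sixth peptide could still be the best.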